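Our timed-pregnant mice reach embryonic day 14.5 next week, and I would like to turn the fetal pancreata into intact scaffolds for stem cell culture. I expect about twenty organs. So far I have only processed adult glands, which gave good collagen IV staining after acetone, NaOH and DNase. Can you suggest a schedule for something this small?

The most important change comes before the acetone. Fetal matrix tends to fold in on itself when the cells go, and shorter incubations will not prevent that. A light carbodiimide crosslink secures it while still letting you extract the cells.

On the day, make 5 mM EDC hydrochloride in 0.1 M MES at pH 4.7, free of Tris and EDTA. Give each organ 5 minutes in it at room temperature, straight after dissection.

Next use acetone for two 15-minute periods, 10 mM NaOH until clear (around 8 minutes), and about 500 U DNase I for half an hour at 37°C. Rock throughout, rinsing in ultrapure water after all four reagents. Allow three days in PBS with penicillin and streptomycin and 4 hours in medium before seeding.

Keep a few organs native and process a few without EDC, because the benefit rests on qualitative imaging. You want open epithelial spaces bounded by uninterrupted collagen IV and laminin, with no nuclei or cytoplasm. If E-cadherin lingers, reduce the crosslinking, which may be tethering cell-surface proteins.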